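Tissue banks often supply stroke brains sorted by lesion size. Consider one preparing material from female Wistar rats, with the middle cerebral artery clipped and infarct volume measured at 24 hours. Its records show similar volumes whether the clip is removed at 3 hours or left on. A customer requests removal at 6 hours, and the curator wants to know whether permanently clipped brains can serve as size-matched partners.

Test the match before promising it. Prepare both groups concurrently, watch for reflow at unclipping, and compare edema-corrected volumes 24 hours after clipping. Agreement at 3 hours cannot settle the question, because injury from returning blood may emerge later and push volume beyond the permanent value. For snare occlusion in spontaneously hypertensive males, the planning allowance is about 50 percent extra at 6 hours, despite none at 2 to 4. That figure is tentative and results vary among laboratories, so establish whether Wistar females overshoot at all.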